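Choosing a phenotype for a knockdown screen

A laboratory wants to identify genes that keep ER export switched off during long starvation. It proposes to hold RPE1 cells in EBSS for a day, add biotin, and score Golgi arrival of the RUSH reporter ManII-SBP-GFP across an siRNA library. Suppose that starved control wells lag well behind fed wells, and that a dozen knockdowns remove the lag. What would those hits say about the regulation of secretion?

The usual approach treats the lag as a general export block and each rescuing knockdown as a regulator of that block. Its flaw is that one reporter cannot establish that the block exists. In RPE1 cells after 24 hours in EBSS, ManII-SBP-GFP remains late while SLF-released ss-DsRed and endogenous ERGIC-53 have returned to about fed rates.

The hits would therefore show only that certain genes affect this reporter's arrival. If starvation slows biotin-triggered release, they might act on uptake or unhooking. If ManII has a real transport defect, they might act on that cargo's export. Both explanations are possible. Rescreening with other RUSH cargoes would not exclude the first, because all depend on the same release step.

The phenotype should be examined before the library is ordered.

1. Prepare fed cells and cells whose medium has been wholly replaced with EBSS for 2 or 24 hours.
2. Time Golgi arrival of the RUSH reporter after adding 200 nM biotin.
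3. Alongside it, time arrival of FKBP-aggregated ss-DsRed after adding 50 µM SLF.
4. Follow endogenous SNAP-tagged ERGIC-53 into new peripheral sites, which provides an export proxy without any trigger.
5. Where RUSH alone is slow, repeat the fed and starved comparison with much more biotin. Closure of the gap means that release was limiting.
6. If a gap remains, test ManII in the SLF system. A delay there points to a real transport defect, and a delay confined to RUSH points to the assay.

A screen for general regulators needs a condition in which all three assays slow, as they do at 2 hours in these cells. The laboratory should screen at that early point and confirm its hits with the two independent assays. Any hits from the day-long design should be listed as modifiers of that cargo or assay.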